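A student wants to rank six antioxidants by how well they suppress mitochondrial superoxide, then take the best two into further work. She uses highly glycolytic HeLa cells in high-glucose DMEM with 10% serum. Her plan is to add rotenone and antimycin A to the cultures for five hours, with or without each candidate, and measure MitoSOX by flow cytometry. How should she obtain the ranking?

**1. What must be established before anything is ranked?**

There must be an induced signal to suppress. With glucose present, these inhibitors may barely raise MitoSOX in glycolytic cells, even at high doses, so she could end up ranking noise. Glucose probably sustains ATP and antioxidant defenses.

**2. How should she produce that signal?**

She should rinse twice with warm PBS and give 0.5 µM rotenone plus antimycin in glucose-free DMEM containing glutamine, cystine and dialyzed serum. The reference antimycin dose is 100 µM, but 1–10 µM may suffice. After 4–6 hours, she stains with 5 µM MitoSOX for 30 minutes, washes and measures live cells. Because results differ among labs, she should first test vehicle and inhibitors with and without glucose. A large rise may require both inhibitors and withdrawal.

**3. How are the candidates then scored?**

Using median fluorescence, all in the validated medium, percent suppression is 100 × (inhibitors − inhibitors with candidate) / (inhibitors − vehicle). The ranking is meaningful only if the denominator comfortably exceeds replicate scatter.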